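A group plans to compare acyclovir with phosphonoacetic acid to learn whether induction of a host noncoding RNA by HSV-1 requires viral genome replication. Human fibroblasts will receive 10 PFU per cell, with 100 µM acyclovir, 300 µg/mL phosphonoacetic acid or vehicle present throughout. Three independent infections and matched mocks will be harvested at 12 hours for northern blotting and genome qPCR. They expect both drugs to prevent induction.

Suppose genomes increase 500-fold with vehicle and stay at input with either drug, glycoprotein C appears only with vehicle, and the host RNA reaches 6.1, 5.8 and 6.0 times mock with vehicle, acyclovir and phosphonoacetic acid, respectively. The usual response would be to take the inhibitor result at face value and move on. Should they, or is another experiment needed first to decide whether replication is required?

The first thing that could undermine this result is an incomplete block, but your genomes stay at input with either drug while rising 500-fold with vehicle. Glycoprotein C, whose expression depends on replication, independently confirms the block. A little synthesis could escape qPCR, but it would be a strained explanation for an induction that is essentially unchanged when amplification disappears.

Could the drugs induce the RNA themselves and conceal a loss of viral induction? Acyclovir is activated by viral thymidine kinase, so it could have effects in infected cells that mocks would miss, including stress from terminated DNA chains. Phosphonoacetic acid, however, needs no activation and acts at the polymerase's pyrophosphate site. It can acidify medium and bind metals, but acyclovir would not share those effects, and your matched mocks address them. Two different side effects would each have to restore almost exactly the vehicle response to give 5.8 and 6.0 against 6.1, which is implausible.

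The inoculum also delivers tegument proteins, incoming DNA and possibly cytokines from the producer cells. Any of these might trigger the RNA, as might immediate early or early proteins, but all are routes that need no genome replication. Similarly, 10 PFU per cell might supply enough templates to saturate the response, and a single harvest could miss a delay. Those possibilities bear on lower doses or other times, but full induction still occurred without amplification in the infection you tested. Finally, host shutoff could lower a reference mRNA and inflate the apparent induction, but a northern blot lets you see loading directly from the ribosomal RNA, and nothing you describe suggests that problem.

I would take the result at face value, with high confidence, and move on without another experiment. Report that induction in these fibroblasts, at 10 PFU per cell and 12 hours, does not require viral genome replication.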